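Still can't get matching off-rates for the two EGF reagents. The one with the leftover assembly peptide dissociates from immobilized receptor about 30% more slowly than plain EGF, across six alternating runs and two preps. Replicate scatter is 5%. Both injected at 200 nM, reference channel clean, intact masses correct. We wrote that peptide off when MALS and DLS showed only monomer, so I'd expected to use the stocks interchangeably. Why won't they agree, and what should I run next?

The peptide is probably still assembling, but on the sensor. Binding concentrates EGF at the surface, where weak peptide contacts can link neighbours and slow their release. MALS and DLS only showed that the bulk solution is monomeric. Your difference is reproducible, so don't treat the stocks as interchangeable for kinetics.

I would run these in order:

1. Compare both at your current receptor density and at roughly a third and a tenth of it. Converging off-rates would support surface avidity, and give you usable assay conditions. On SPR, use 50 to 100 µL/min to limit rebinding, which also depends on density.

2. Inject freshly gel-filtered monomer at 20 and 200 nM, with short and long contact times. If repurification removes the gap, trace multimers were accumulating. A slow phase that persists and grows with occupancy favours assembly on the surface.

3. Reverse the format, capturing each EGF sparsely and flowing receptor ectodomain over it. If the gap survives both this and low density, the peptide probably contacts the receptor or alters EGF itself.

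A variant with an assembly-disrupting mutation in the peptide would be the cleanest test of mechanism. If you only need matching reagents, remove the peptide or use plain EGF throughout, particularly on cells, where receptor clustering could change signalling.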